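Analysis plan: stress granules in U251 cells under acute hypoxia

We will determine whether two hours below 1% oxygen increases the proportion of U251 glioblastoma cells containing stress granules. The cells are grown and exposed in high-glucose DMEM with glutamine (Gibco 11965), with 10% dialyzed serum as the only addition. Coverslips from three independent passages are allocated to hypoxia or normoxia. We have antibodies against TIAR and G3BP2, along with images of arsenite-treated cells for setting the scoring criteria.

The medium determines whether these counts can be read at face value. Sodium pyruvate can prevent hypoxic granule formation, so cells kept in Neurobasal, DMEM/F12 or pyruvate-containing DMEM may give a false negative. Such cultures need pyruvate-free medium about an hour before exposure. Our DMEM formulation contains no pyruvate, and dialysis depletes small metabolites from serum. We will therefore expose the cells in their usual growth medium, as follows.

1. Just before exposure, we will remove half the medium from each well to reduce the reservoir of dissolved oxygen. Normoxic wells will be handled identically.
2. We will flush the chamber for ten minutes with 95% nitrogen and 5% CO2 and confirm that oxygen is below 1%. Exposure will last two hours in total, with another flush halfway.
3. We will fix the cells as soon as the chamber opens, because granules dissolve within 15–30 minutes of reoxygenation.
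4. We will stain for TIAR and G3BP2 and accept only cytoplasmic foci carrying both. Scoring will cover about ten fields and at least 100 cells per condition in each of the three replicates, using coded images and fixed thresholds.
5. For each replicate, we will calculate the percentage of positive cells as 100 times the positive cells divided by all cells scored. We will also divide the total granules in positive cells by the number of those cells.
6. We will report the hypoxic minus normoxic difference in percentage for each passage, together with its mean and confidence interval.

A consistent increase over negative normoxic controls will be read as induction by hypoxia. Provided that an arsenite control stained alongside shows granules, a lack of increase will be reported as no detectable response at this exposure. The report will identify the medium formulation.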